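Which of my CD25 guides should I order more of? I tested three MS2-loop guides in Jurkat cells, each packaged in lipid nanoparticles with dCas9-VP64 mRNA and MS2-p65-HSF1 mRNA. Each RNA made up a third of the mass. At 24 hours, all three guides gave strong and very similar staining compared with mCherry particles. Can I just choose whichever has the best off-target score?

A third of your RNA is MS2-p65-HSF1 (MPH), which in such excess can activate CD25 without targeting. All three guides could be inactive, and mCherry would not tell you. Restart near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide), treating that as provisional. Using separate particles, give 100,000 cells 80 ng of dCas9-VP64 and 100 ng of guide while stepping MPH from 100 ng to 0.1 ng, then none. Include a scrambled MS2-loop guide throughout. Take the lowest dose giving nearly the widest targeting-minus-scrambled gap with scrambled near untreated, and compare your guides there.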